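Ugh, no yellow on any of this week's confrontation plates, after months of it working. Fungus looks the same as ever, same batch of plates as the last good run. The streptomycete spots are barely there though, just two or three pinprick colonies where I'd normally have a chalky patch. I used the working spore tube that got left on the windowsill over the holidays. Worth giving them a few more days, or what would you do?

I'd start again from a frozen stock today. Most of the spores in that tube have probably died from sun and warmth, and two or three pinpricks are unlikely to make enough signal to turn the fungus yellow. Keep the plates a few more days if you like, but even late colour wouldn't be comparable with your earlier runs, because the fungus has had a head start.

1. Streak the master stock on your usual sporulation medium, or on soya flour mannitol agar, at 28 to 30°C. Expect a chalky lawn in about 7 to 10 days. If you have an untouched frozen spore aliquot, you can set up confrontations from it straight away.

2. Check the diagnosis by spotting 10 µL of tenfold dilutions of the windowsill tube and the frozen stock side by side, without fungus. Counts after three to five days should show a large drop in the old tube.

3. Harvest the fresh spores into 20% glycerol, count them, and freeze single-use aliquots, keeping the masters at −80°C. Use your usual dose, or about a million spores per spot if you never measured it.

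4. Rerun a few confrontations with the usual spacing and timing, including each partner alone. If the chalky patch and the yellow both return, you can carry on as before.

If the good stock also grows poorly on its own, check the incubator temperature and pour fresh plates, since that batch is older now and may have dried. If it grows well but there's still no yellow, revive the fungus from its stock too. I wouldn't expect you to need either step.

Should the windowsill tube be your only copy, restreak those pinprick colonies now, before the fungus overruns them. Keep several separately and confirm that each still induces yellow before making a new master, as the survivors could be variants or contaminants. Otherwise, bin the tube once you've done the comparison.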